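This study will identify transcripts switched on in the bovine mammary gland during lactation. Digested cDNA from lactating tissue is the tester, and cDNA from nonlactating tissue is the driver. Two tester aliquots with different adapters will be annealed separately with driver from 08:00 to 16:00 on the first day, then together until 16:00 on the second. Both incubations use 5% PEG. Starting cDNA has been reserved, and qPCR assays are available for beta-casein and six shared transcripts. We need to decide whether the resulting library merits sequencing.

The schedule was reviewed for its ability to yield amplifiable hybrids. Molecules bearing both adapters arise only after pooling, from tester that is still single-stranded. When the separate incubations run beyond roughly 18 hours, annealing can slow so much that no library forms unless PEG is increased for the joint incubation. Here the procedure lasts 32 hours, but the aliquots are separate for only 8. No increase is needed, and the standard procedure will be used.

1. We will mix about 10 ng of each tester with a 60-fold excess of driver in 5 µl of hybridization buffer containing 5% PEG 8000.
2. Both mixtures will be denatured under oil and held at 68 °C for the scheduled 8 hours.
3. They will be combined without further denaturation and kept at 68 °C for 24 hours in the same buffer.
4. The pool will be diluted, its ends filled in, and nested suppression PCR performed alongside unsubtracted and no-template controls.
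5. Products will be examined on a gel. Analysis will continue if the subtracted sample amplifies and the no-template lane is clear.
6. We will compare equal amounts of library and starting cDNA by qPCR, using amplicons that lie within single restriction fragments. Beta-casein will be compared with the shared transcripts, which will include both abundant and rare ones. Because normalization can reduce a transcript as abundant as casein, a trace of foreign cDNA spiked into the tester before digestion will serve as the enrichment marker.
7. The library will go to cloning and sequencing if it amplifies reproducibly, the spike rises, and the shared transcripts converge to similarly low levels without disappearing.

Candidates will be confirmed in the original tissue RNA. Modestly induced genes will probably be enriched less than those switched fully on, so absence from the library will not be read as unchanged expression.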